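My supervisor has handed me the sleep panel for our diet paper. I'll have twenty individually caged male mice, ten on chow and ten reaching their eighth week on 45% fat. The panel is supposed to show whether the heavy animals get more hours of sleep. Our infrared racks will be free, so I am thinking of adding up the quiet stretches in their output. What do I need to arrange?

A quiet stretch tells me only that no beam was broken. Calling 40 quiet seconds sleep works in healthy lean mice, but in diet-induced obese males it fails to recover the extra hour or two per day that EEG establishes. I could draw two equal bars and still have no grounds for saying the groups sleep equally. Rescoring at 20, 30 or 50 seconds fails too, so I won't spend time on that.

What I chiefly need is EEG/EMG, because it tells sleep apart from lying still while awake. Both groups need implants, recovery time and the same housing.

The racks can still give me a movement panel. I'll allow a week of acclimation to single housing, collect three days in 10-second bins, and sum the counts over two-hour blocks, each lighting phase and the full day. I expect the heavy mice to move less at night.

I'll label that panel "Locomotor activity" and request surgery dates today, so that the sleep panel can show EEG hours per day at week eight.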